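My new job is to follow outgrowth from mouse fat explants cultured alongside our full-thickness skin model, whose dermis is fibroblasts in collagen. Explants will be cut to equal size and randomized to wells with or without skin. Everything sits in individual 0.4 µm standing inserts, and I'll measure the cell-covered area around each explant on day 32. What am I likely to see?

Unequal starting pieces would normally bother me, but matching and randomizing them deals with that.

The readout itself is less secure, because it treats every cell near an object as having come out of it. With another wandering population in the vessel for weeks, a halo could also be made of cells that came toward it. In my experiment only the skin wells have that second supply, so any error would favor the treatment. I may well see bigger halos there, even if the fat hasn't responded at all.

I can't dismiss this on pore size. Three weeks can be enough for fibroblasts to leave a collagen model and spread cells and matrix over a neighboring insert's contents. Their route is a mystery, and labs disagree on whether it happens, so my prediction needs a direct check.

I'll build the skin with stably fluorescent fibroblasts, since a dye would dilute over 32 days. Some models will get an empty insert as their neighbor, where any cell would demonstrate crossover. Even if those stay bare, the fat might attract cells, so I'll scan the experimental wells every week too. On the last day I'll image the halos unrinsed, comparing their fluorescence with labeled skin and unexposed fat, before scoring any area as outgrowth.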